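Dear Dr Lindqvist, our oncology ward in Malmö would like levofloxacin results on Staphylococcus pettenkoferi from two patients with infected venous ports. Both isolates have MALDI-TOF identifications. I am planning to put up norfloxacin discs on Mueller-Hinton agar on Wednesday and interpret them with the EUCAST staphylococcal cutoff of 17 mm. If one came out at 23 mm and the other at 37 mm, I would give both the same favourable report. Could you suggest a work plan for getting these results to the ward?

Add levofloxacin broth microdilution for both isolates on Wednesday. Levofloxacin-resistant S. pettenkoferi can pass the norfloxacin screen, with zones in the low to mid 20s where about 36 mm is typical. This happens with Bio-Rad discs, and you should assume it applies to other brands. Your 23 mm would be a warning, but zone size is not a validated way to exempt the 37 mm isolate. Hold both reports for the MICs, then call values above 1 mg/L resistant and those above 0.001 up to 1 mg/L susceptible at increased exposure.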